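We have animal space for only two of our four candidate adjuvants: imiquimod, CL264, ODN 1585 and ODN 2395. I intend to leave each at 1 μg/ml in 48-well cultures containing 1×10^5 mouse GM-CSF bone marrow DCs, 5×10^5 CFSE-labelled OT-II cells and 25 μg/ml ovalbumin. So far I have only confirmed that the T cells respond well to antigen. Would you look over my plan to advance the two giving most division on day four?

I would expand the design before shortlisting. These DCs already prime well, and TLR7 or TLR9 stimulation adds two brakes, nitric oxide and prostaglandin E2. An active candidate can therefore score below antigen alone.

At plating, cross the presence or absence of 40 μM L-NMMA with the presence or absence of 10 μM indomethacin. The cyclooxygenase inhibitor is essential, because prostaglandin keeps suppressing when only nitric oxide synthase is blocked. Apply all four treatments to vehicle and every candidate, with and without antigen. Add drug-free wells with 0.1 μM cognate peptide in case all protein responses vanish.

Collect division, viable counts, CD4 death, nitrite and prostaglandin E2 on day four. Express proliferation relative to each treatment's own antigen-only control.

For your shortlist, look for candidates that stimulate under double blockade and also show mild suppression and low mediator output without it. The highest rescued score can belong to the poorer adjuvant. Low suppression is only a tentative guide, so let expansion in your mice at about day eleven decide between the finalists.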